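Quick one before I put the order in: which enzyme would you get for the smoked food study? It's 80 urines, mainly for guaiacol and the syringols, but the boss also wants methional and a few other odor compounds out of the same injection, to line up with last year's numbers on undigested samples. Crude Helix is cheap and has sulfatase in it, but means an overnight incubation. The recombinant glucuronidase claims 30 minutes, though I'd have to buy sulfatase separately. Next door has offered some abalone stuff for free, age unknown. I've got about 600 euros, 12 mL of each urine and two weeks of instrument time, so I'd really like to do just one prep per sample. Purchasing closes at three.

Order the recombinant glucuronidase plus a purified, preferably recombinant, arylsulfatase. Guaiacol and the syringols are excreted partly as sulfates, so you need both. Crude Helix overnight can raise methional and other odorants tenfold or more, even those with no obvious conjugation site, which would wreck your boss's comparison. The abalone is another crude extract, with uncertain activity.

Before three, check that the sulfatase isn't just a crude snail fraction, that both enzymes work at one pH, and that 600 euros covers about 110 digests at your volume.

However, even clean enzymes can release bound odorants, so no digest is guaranteed to match last year's undigested numbers. I'd plan on two preps, and drop to one only if a pilot supports it:

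1. Reserve about 1 mL of each urine for total phenols, which keeps the enzyme bill down. Freeze the rest in portions for last year's odor method.
2. On day one, run four to six urines or pools undigested, incubated without enzyme, and digested. Include an enzyme blank, and add internal standards before incubation. Use the results to set separate spikes and calibration ranges for digested and undigested urine.
3. Start with the supplier's buffer and dose, typically near pH 7 and 37 °C, in sealed vials. Compare 30 minutes, two hours and four hours, and take the shortest time at which the phenols plateau, since the 30-minute claim may not hold for sulfates or hindered syringols.
4. Use one prep only if the odor compounds match the undigested values within your usual precision, and you can afford to digest enough urine to detect them.

Two preps mean about 200 injections with controls, or under six days of continuous running at 40 minutes each, so they fit your slot. Include a few of last year's samples or QCs if any remain.

If the sulfatase is too expensive or can't arrive in time, buy Helix and use it only on the 1 mL phenol aliquot, overnight at pH 5 and 37 °C. With the odor compounds run undigested, that is cheap and preserves your boss's comparison.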